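Regressing diffusion MRI on stained brain sections is meant to reveal which tissue feature drives the signal. But regions with more dispersed fibres tend to have less myelin. A slope fitted to dispersion alone carries a density effect too, and can be confidently misread as surrounding space replacing axons.

The ALPS index has a related weakness. It estimates left–right water movement beside brain vessels, but nerve fibres crossing in that direction inflate it, even where standard maps look clean. In both cases, an unmeasured contributor gets into a number that is given a single meaning.

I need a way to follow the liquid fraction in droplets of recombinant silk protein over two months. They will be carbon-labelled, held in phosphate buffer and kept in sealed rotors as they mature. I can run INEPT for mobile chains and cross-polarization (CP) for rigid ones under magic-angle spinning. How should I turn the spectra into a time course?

I too would be giving one meaning to a number with two sources, so a change in either would be assigned to the same cause. INEPT area reflects mobile population, but chain speed enters it as myelin or crossing fibres enter the MRI results. Faster chains would make me underestimate how far the silk had set.

Other protein droplets can develop solid within hours and still show growing, narrowing INEPT peaks weeks later, probably because what stays liquid tumbles faster. The evidence across laboratories is mixed, and I must find out whether silk does this at all.

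I'll record both spectra at packing, often for two days, then weekly past any CP plateau, with a separate curve for each. I can't mask the extra contribution as an imager might, so I'll measure it through proton and carbon T2. Dividing each area by exp(−tH/T2H − tC/T2C), with tH and tC my total transfer delays, should remove a rise due to tumbling. Parallel samples will supply supernatant gels and microscopy to check for cleavage and dissolution.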